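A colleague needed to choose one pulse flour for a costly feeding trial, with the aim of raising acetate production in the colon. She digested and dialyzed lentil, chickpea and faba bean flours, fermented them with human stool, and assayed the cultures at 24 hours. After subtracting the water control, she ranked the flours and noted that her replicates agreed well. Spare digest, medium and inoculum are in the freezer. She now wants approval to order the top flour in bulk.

The order should wait, because this ranking may reflect acetate that arrived with the flours. Dialysis does not guarantee its removal, and a water control contains none of a flour's own acid. The leading flour might simply have started highest, and could even have lost acetate. Agreement among replicates offers no protection, since they would share the same carryover.

She has no samples from inoculation, so she should reconstruct the starting values. She should assay each frozen digest, the medium and the inoculum, multiply each concentration by its fraction of the culture volume, and add the contributions. Each flour and the control need separate estimates. She can then rank by (flour endpoint − flour start) − (control endpoint − control start), showing the uncertainty and labeling the starts as estimates.

Such carryover is sparsely documented, and no standard correction exists. If the stored digests are unusable, repeat preparations are a weaker substitute. Without either, she can report only final concentrations, which cannot identify the best producer. Future runs should include sampling every vessel at inoculation.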